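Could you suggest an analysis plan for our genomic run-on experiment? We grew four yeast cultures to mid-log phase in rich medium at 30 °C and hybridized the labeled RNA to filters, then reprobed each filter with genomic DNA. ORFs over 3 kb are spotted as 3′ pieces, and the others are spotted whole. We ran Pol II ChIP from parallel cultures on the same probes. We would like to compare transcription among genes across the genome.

Plan around using your ChIP to decide how much length dependence to believe. Expect run-on to slope downward more steeply, making short genes look too active. Neither the DNA control nor leveling the step at 3 kb removes this.

1. Form run-on/DNA ratios filter by filter, normalize, and average the four cultures. Do not divide by ORF length.
2. Standardize both assays' log2 values over shared genes, setting aside the run-on log2 mean and standard deviation (SD).
3. For whole-ORF spots, draw a lowess curve against length for each assay, with a span of 20% or more if noisy. Repeat independently for the 3′ spots.
4. Let d be the run-on curve minus the ChIP curve at each gene's length. Unless the curves already agree, report 2^[(run-on z − d) × SD + mean].
5. Replot, looking for ChIP's gentle trend and no extra step.

We are taking that trend as real on evidence from only one platform, so compare Spearman correlations with H3K36me3 and independent Pol II data before and after adjustment.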